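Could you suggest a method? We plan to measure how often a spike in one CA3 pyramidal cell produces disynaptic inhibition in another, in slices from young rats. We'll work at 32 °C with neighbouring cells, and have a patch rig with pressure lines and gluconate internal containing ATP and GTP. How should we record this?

Patching exposes living synapses to your solution, and measuring tools can disturb their targets, as when an actin reporter slows the fly cells it labels. Here, standard pipettes can mask direct excitation between pyramidal cells, possibly by spilling ATP and GTP, giving 1% connectivity or less instead of 4–5%.

For that to mislead you, your response would have to be sensitive to the nucleotides. You are counting disynaptic inhibition, which in rat CA3 barely differs with or without them.

Use ordinary paired whole-cell recording with your stock internal. Evoke spikes in one cell, hold the other away from the chloride reversal potential, and look for inhibitory responses at disynaptic latency. Divide positive directions by those tested.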